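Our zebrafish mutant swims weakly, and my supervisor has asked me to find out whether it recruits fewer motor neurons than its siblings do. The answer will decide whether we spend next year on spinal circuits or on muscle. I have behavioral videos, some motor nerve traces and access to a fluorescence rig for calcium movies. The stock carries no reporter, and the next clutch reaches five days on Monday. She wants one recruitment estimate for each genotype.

A rushed estimate could mistake my dissection for a phenotype. If I dig through muscle to get dye in, I may cut the motor axons thought to carry it and admit interneurons to my count. If I skimp on incubation, dim cells may pass for silent ones. The size of these errors is unknown, but either could misdirect our year. Both genotypes will therefore get skin removal only, with a complete hour of dye on intact muscle.

My working solution will be 50 µg of Calcium Green-1 AM dissolved in 20 µL of Pluronic F-127:DMSO at 1:4, then diluted 1:50 with Ringer's. I'll anesthetize in 0.02% tricaine, skin the left and right midbody, and time the hour in a dark box. After washing well, I'll apply 0.1 mM α-bungarotoxin and clear the anesthetic. Then I'll collect movies near 20 Hz alongside a nerve signal from an intermyotomal cleft.

Each background-corrected trace becomes (F − F0)/F0, with roughly ten frames at rest defining F0. I'll begin with a 10% criterion and test it against each genotype's noise between swims. Recruitment is active cells over labeled cells per episode, averaged within each fish before I compare groups. Even healthy larvae should use only around two thirds, with plenty of scatter, so the siblings are my benchmark.

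Can I trust the denominator? It should include most local motor neurons, something over 80%, with a few percent of other cells and little sensory contribution. That is a thinly supported expectation from a stand-in dye, and a mutant with abnormal axons might load differently. Before we commit, I'll cross in a motor neuron GFP reporter and repeat the loading with Rhod-2 AM, which is distinguishable from GFP though poor for activity. For each genotype I'll count how many GFP cells take dye and how many dyed cells have no GFP. Until then, my comparison is provisional.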